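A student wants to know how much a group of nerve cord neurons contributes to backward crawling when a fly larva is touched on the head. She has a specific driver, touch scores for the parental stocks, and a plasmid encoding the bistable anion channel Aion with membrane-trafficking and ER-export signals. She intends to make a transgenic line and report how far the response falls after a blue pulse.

Let N be the normal response, D the opsin line's unlit response, and L its silenced response. She wants N − L but measures D − L. These are related by:

D − L = (N − L) − (N − D).

Whatever the construct takes away beforehand is therefore missing from her estimate. A significant light effect cannot show that N − D is zero.

Expression level can determine that term. Aion with these signals can depress behavior at 20xUAS, while 5xUAS is enough to inhibit, so she should build at 5xUAS. This rests on one neuron type and does not apply to every opsin. Similarly tagged KCR1 should start in its validated 20xUAS lines.

Next she must measure N − D by comparing retinal-fed, unlit experimental larvae with driver-only and effector-only larvae. If there is a gap, she should eliminate stray light, apply 595 nm closing light, and measure again. A lasting gap calls for less expression. Once the baseline is normal, inhibition is adequate, and closing restores crawling, D − L estimates the neurons' contribution.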